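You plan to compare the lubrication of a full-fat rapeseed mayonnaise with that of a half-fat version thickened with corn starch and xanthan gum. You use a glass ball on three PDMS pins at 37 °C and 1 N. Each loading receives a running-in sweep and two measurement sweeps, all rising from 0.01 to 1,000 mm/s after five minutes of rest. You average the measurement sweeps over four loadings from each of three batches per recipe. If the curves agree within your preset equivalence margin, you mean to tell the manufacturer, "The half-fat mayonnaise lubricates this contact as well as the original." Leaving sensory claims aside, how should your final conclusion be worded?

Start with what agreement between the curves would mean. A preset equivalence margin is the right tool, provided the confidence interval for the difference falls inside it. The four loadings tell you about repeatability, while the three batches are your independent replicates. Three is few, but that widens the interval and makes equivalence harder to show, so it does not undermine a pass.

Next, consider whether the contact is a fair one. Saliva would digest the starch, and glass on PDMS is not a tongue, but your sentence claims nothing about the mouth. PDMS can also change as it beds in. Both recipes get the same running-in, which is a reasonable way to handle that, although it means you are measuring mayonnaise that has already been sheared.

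Does the same shearing change both recipes equally? There is no reason it must. The crowded droplets of the original may merge and oil the contact almost at once, while starch and xanthan may hold the half-fat droplets apart until that structure is broken down. After a sweep to 1,000 mm/s, both could be sliding on much the same oil film, and five minutes of rest will not divide merged droplets again. The retained curves could then agree even though the fresh products differ, with the difference sitting in the sweep you discard. Reasoning cannot tell you how large it is. To see that, you would have to compare the first sweeps on their own.

If the test passes, write: "After shearing by one running-in sweep, the two mayonnaises gave equivalent friction, within our preset margin, in this glass-on-PDMS contact at 37 °C and 1 N. This does not establish equivalence when fresh, where the original may lubricate better." Before claiming anything about the products as made, compare first sweeps separately across fresh loadings.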